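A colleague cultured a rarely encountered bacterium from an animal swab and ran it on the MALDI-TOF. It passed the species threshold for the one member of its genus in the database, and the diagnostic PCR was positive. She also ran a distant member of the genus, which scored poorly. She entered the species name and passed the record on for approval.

This record supports only the genus. Rejecting a distant relative does not show that a close one would fail, because an unlisted sister species can share both protein peaks and primer sites. Change the entry to "sp." and note the presumptive name. If the species matters, require placement within its cluster on a housekeeping gene tree with type strains, resolving doubt by average nucleotide identity at 95–96%. Experience of this error is limited and differs between laboratories, so check whether it occurs here by running the nearest confirmed relative.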